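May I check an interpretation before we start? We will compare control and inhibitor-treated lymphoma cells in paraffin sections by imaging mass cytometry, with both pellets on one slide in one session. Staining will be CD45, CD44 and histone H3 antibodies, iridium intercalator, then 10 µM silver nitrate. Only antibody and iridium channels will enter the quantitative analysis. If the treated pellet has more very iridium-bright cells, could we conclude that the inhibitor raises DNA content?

Sensitivity drift between days is the usual objection, but your single session removes it.

I am more concerned that a stain excluded from the analysis is still present on the specimen. Stains can precipitate with one another, and once that has happened, leaving out one channel does nothing to the material recorded in the other.

For you, deposits containing iridium would make underlying cells seem to hold extra DNA. If more happened to lie on the treated pellet, you would credit the inhibitor with a staining artifact. Sharing a slide doesn't guarantee even deposition, so that result alone wouldn't support your conclusion.

Silver nitrate after an iridium intercalator can form flakes containing both metals, even at your 10 µM. Neither the mechanism nor the size of the error is established. Omit the silver, and finish with a five-minute Tris-buffered saline wash, a dip in doubly distilled water and overnight drying. Obtain outlines by scaling and averaging CD45 and CD44, if both stain well. Before interpreting any bright cells, confirm in the images that their iridium coincides with histone H3.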